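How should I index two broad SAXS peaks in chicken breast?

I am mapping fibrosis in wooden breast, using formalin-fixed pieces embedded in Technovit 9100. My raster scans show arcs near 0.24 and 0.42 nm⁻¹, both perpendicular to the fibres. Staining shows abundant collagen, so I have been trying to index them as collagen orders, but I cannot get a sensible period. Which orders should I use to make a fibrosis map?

Those are most likely the myofibril (1,0) and (1,1) peaks. Their position ratio is 1.75, close to the √3 of a hexagonal lattice, and their direction is right. In your resin, muscle peaks can survive at around 1.4 times native q. Multiplying yours by 0.7 gives about 0.17 and 0.29 nm⁻¹, which are ordinary muscle values.

Meanwhile, collagen's D-period peaks can disappear completely during this embedding. People expect the reverse because collagen is strong and still diffracts after ethanol alone, but neither fact predicts the embedded pattern.

Fit your arcs with two Gaussians plus background, using loose bounds, and report d = 2π/q as shrunken muscle spacings. Then pool meridional profiles from the regions that stain for collagen and check q = 2πn/D for D around 64–67 nm. Orders five and six would lie near 0.48 and 0.58 nm⁻¹. If no series shows, use your stain to map fibrosis.

The evidence is slim and not from poultry, so compare fresh tissue with a piece taken just before embedding and a finished block.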